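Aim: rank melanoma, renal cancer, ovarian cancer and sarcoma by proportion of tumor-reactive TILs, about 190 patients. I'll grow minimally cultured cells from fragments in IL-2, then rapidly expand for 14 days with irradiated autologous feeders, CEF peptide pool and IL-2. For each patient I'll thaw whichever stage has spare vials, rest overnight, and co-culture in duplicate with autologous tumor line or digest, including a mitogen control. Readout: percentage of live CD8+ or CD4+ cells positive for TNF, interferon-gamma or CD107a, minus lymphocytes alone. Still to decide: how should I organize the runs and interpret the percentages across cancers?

Can the two stages stand in for each other? Conventional rapid expansion uses anti-CD3 to stimulate T cells regardless of specificity, but CEF supplies CMV, EBV and influenza class I epitopes. Over 14 days, virus-specific CD8+ bystanders can divide many times while tumor-reactive cells receive little beyond IL-2. Expanded vials should therefore understate tumor reactivity, potentially severalfold, depending on each patient's HLA type and viral history. Neither background subtraction nor the mitogen control corrects that dilution, and vial availability could reorder the cancers.

Use only minimally cultured cells for the ranking, even if that means fewer patients. If expansion is essential, use anti-CD3, feeders and IL-2 for everyone and analyze that set separately. Balance cancer types across runs, include a common reference sample, and fix gates and effector-to-target ratios. Average duplicates, then report background-subtracted CD8+ and CD4+ percentages separately, with medians and confidence intervals, stratified by tumor line versus digest. Interpret these as detectable reactivity among cultured TILs, and leave the CEF-expanded vials out of the ranking.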